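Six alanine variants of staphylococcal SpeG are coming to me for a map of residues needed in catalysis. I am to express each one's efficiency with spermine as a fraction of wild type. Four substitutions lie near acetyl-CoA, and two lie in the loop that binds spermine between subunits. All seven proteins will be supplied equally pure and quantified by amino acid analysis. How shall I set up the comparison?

Unequal enzyme concentrations often spoil these rankings, but amino acid analysis lets me match them.

The harder issue is that my reference protein can be regulated by its own substrate. Such an enzyme may have quite different activities depending on whether it has already been exposed, and a ratio means little unless I know which state supplies the denominator.

Wild-type SpeG that starts without polyamine can be orders of magnitude less efficient, probably because its allosteric loop and assembly are not yet arranged. A variant unable to make that change might then look nearly normal, and I would dismiss an important residue. Treating every protein alike need not cancel the error.

All seven will therefore stay in spermine from the first dilution, at 4 mM for the 100 µg/mL stocks and 0.4 mM for the 40× stocks. Each will pre-incubate at every assay concentration, corrected for 10 µM carryover, before I add acetyl-CoA to 1 mM. I will find the necessary wait separately for each protein, hold consumption near 10%, and run matched unprimed curves to see which variants still respond to priming.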